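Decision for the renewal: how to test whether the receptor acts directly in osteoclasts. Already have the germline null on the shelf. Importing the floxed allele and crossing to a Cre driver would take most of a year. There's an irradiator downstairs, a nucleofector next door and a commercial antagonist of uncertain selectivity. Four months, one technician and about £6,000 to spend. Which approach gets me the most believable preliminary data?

Use the nucleofector to delete the receptor in wild-type precursors, with the germline null for comparison. Null cultures alone cannot show direct action, because life in a mutant animal may prime or enrich precursors in ways that persist in defined medium.

In the first two months, nucleofect marrow macrophages with Cas9 ribonucleoproteins, using two independent guides and a control guide, and confirm protein loss and viability before adding RANKL. Compare edited, control and null cells from five or six littermate pairs, using 30 ng/ml M-CSF and 10 to 100 ng/ml RANKL. Remove stromal cells by overnight adherence, supply the ligand if needed, and score TRAP-positive multinucleated cells and resorption blind. If editing reproduces the null phenotype, that supports direct action. If efficient editing doesn't, suspect other cells, though a role in earlier progenitors remains possible. Reciprocal co-cultures of wild-type and null osteoblasts and precursors can test the osteoblast contribution.

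Spend the remaining time on rescue by re-expression against an empty vector, starting the cloning now. I'd use retrovirus if available, because plasmid nucleofection is hard on these precursors and expression is brief.

Marrow chimeras are worthwhile only if reviewers demand in vivo evidence and approval is already in place. They would consume nearly all four months and implicate only the haematopoietic compartment. The antagonist is cheap supporting evidence, provided it affects wild-type cells and leaves nulls alone. Propose the conditional knockout in the renewal, and start the import paperwork now.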